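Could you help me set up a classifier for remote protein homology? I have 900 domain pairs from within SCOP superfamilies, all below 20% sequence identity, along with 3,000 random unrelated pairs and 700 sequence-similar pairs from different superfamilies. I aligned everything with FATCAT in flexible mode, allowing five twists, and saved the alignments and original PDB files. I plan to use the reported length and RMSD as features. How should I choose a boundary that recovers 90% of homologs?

Recalculate the RMSD before choosing any boundary. The value measured after twisting forgives distortions in homologs, but it also flatters decoys, whose short fragments often match once moved separately. Capping and penalizing twists does not prevent this. Let FATCAT decide which residues correspond, and score them as one rigid body.

1. Export the N matched residue pairs for each alignment. If your pipeline ends by adding residues under a rigid distance cutoff, take the earlier list where possible, because that extension shifts both length and RMSD.

2. Read the matched Cα positions from your original PDB files. Do not use the twisted coordinates or block transformations. This is the essential change.

3. Subtract each domain's matched-atom centroid to obtain column vectors aᵢ and bᵢ.

4. Build H = Σ bᵢaᵢᵀ, compute the singular value decomposition H = USVᵀ, and set R = V diag(1, 1, det(VUᵀ)) Uᵀ.

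5. Compute RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) without outlier rejection, since poor fits carry information. Confirm that it generally exceeds the twisted value for the same residues.

6. Set aside whole superfamilies for testing. On the rest, define s = RMSD − mN. For each trial m, find the threshold below which 90% of homologs fall, and keep the combination that rejects the most negatives.

7. If you want p-values, check that s is roughly normal among random unrelated pairs. Use their mean μ and standard deviation σ to calculate the lower tail, Φ((s − μ)/σ).

8. Measure the benefit on the reserved superfamilies by comparing true negative rates for rigid and twisted scores at equal sensitivity. Report the sequence-similar decoys separately, because random pairs overstate performance.

Inspect homologs with large hinge motions, which may score poorly, and consider scoring their domains separately. It is not established that these features distinguish homologs from unrelated proteins with the same fold, so test such pairs if they matter to you.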